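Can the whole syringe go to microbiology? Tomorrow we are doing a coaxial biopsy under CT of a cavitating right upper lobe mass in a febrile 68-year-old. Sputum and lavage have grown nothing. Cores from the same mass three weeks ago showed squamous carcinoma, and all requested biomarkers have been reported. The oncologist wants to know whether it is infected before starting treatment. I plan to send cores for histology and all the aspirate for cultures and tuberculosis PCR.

Cores come from narrow tracks and can bypass tumor cells that suction picks up. When cancer is still in question, that justifies fixing some aspirate in formalin for a cell block. Your mass already has its cancer diagnosis and biomarkers, so there is no missed malignancy to recover.

Go ahead and send the whole aspirate, sterile and unfixed, for bacterial cultures including anaerobes, mycobacterial and fungal cultures, and tuberculosis PCR. Request organism stains on the cores too, and remember that negative results will not exclude infection.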